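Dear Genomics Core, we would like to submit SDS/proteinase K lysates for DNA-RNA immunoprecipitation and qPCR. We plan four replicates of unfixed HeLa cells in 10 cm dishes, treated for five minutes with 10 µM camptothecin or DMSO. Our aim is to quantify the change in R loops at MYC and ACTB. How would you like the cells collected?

Thank you for asking in advance. We can only measure pairings that stay together while everything around them is dissolved, and those with a structural weakness tend to be undercounted. Our proteomics colleagues face this with certain mitochondrial complexes, which separate into subunits in detergent even after fixation, probably for lack of enough crosslinks.

Your weakness is the strand break at each drug-trapped topoisomerase I. Adding SDS straight after treatment makes it permanent, and nearby hybrids probably unwind as a result. DMSO samples are largely spared, so we would report too small an increase, or none.

Please let the cells reseal those breaks before you lyse them. At five minutes, aspirate and rinse with prewarmed PBS. Add drug-free medium for 15 minutes at 37°C, aspirate again, and scrape into room-temperature lysis buffer. Stagger the dishes so that all get the same interval. As this timing is a starting point, include an immediately lysed pair for comparison.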